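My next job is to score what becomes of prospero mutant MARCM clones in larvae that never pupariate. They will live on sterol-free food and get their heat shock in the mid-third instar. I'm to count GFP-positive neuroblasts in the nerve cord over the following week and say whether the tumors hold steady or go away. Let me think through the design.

Green cells alone can't separate those outcomes. A week after induction, these clones look quiescent, and many of their neuroblasts have no GFP although they still stain for Miranda. A stalled tumor could pass for a vanishing one, so my GFP numbers are a floor.

I'll stain for both markers at three and seven days and search the whole Miranda channel, including areas with no green. Ordinary old neuroblasts stain too, so I need identically fed siblings that skip the heat shock.

Should clusters peculiar to the induced animals accumulate unlabelled cells, I'll switch to Miranda counts. I'd start by trying sparse induction and scoring contiguous groups of surplus cells, omitting those at normal neuroblast positions and recording the share that is green. Clusters in the siblings would call for an independent clone marker. Matching counts would let me stay with GFP.

I'll say the tumors are going away only if the Miranda count falls along with GFP, and then I'll test for death and differentiation.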